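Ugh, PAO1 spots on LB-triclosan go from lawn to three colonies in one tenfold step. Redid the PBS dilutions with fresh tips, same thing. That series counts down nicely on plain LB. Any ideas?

I'd suspect the combination of PBS and triclosan, since plain LB clears your dilutions. PAO1 normally tolerates triclosan, but about half an hour in PBS can leave P. aeruginosa viable yet poor at forming colonies on LB-triclosan. The mechanism is unknown, but sparse cells seem to suffer most, which would explain your sudden drop. Use the LB counts for now, because those three colonies will underestimate the titer and no fixed factor will correct them.

Do every wash and dilution in LB, keeping tubes cool and spotting promptly to limit growth. Or keep PBS and select on Vogel-Bonner minimal agar without triclosan. To confirm, dilute one fresh culture in both PBS and LB with your usual timing, and spot on plain LB and LB-triclosan. Only the PBS series on triclosan should collapse.

If both series collapse, check the stock arithmetic and solvent volume, and look for crystals or overdried agar. Repour from fresh stock, mixing well into agar at about 50 °C and keeping ethanol to around 0.1%. A fabV mutant, an efflux-deficient derivative or a mixed-up stock could also be much more sensitive.

To separate those, spot your strain and a trusted PAO1, diluted in LB, on the old batch and on fresh plates with 0, 5, 10 and 25 µg/mL, plus a solvent-only plate. If both fail only on the old batch, it's the plates. If only yours fails, go back to the freezer stock. Give them 48 hours, as the missing colonies may just be slow.

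Then use a diluent and plate that match the LB count while still suppressing whatever you're selecting against. If none does, try cetrimide agar with the same check.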